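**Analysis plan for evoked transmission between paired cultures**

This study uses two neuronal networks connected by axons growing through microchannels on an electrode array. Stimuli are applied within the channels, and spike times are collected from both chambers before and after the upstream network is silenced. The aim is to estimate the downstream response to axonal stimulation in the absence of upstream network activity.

These data arise when a pulse launches spikes in both directions, so silencing must prevent upstream bursts while preserving conduction. We will therefore analyze recordings made with upstream CPP and CNQX (50 µM each), with downstream fluid 2 mm higher, omitting the first 20 minutes. Tetrodotoxin recordings will be ineligible because that drug can suppress most evoked responses despite counterflow, probably by disabling channel axons. As validation across devices is lacking, we will compare spike counts 10–300 ms after stimulation with baseline to confirm upstream loss and downstream persistence.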